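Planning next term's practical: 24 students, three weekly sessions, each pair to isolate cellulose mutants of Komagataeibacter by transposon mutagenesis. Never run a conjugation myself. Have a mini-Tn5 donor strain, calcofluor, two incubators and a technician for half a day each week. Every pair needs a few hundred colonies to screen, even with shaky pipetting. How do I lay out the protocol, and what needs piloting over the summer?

I'd have students mate in week one, screen in week two and confirm in week three, with the technician supplying a pretested frozen mating as backup. Conjugation itself is just mixing and spotting cells. The harder parts are slow growth and removing the donor.

Use Hestrin-Schramm (HS) medium, with one incubator at 30°C and the other at 37°C for E. coli. Treat these settings as starting points:

- Beforehand, grow the recipient for about three days, shaking with 0.2% filter-sterilised cellulase to release the cells. Grow the donor overnight with its antibiotic.
- In week one, students wash both, mix 1:1 and spot on HS agar at 30°C. The next day, the technician resuspends the spots and plates neat, tenfold and hundredfold dilutions on selective HS with about 0.02% calcofluor. That is at least 36 plates plus controls, so book the half day then.
- In week two, students look for dim or unusually bright colonies under long-wave UV, wearing eye protection. They restreak candidates and inoculate static HS tubes alongside wild type.
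- In week three, they score fluorescence and pellicle formation.

Over the summer, pilot these in order:

- Check that selection stops both parents separately. Komagataeibacter can need high antibiotic concentrations, so titrate yours. If your donor isn't a DAP auxotroph, move the plasmid into MFDpir or WM3064, then add 0.3 mM DAP for growth and mating only.
- Compare 4-hour and overnight matings, and HS at pH 6 and 7, since acid hampers the donor. Aim for several times the yield you need, with 100 to 200 colonies per plate.
- Measure how often dark colonies appear. Expect around 1% or fewer, so pool class results and keep a known mutant. Include unmated cells, because shaking enriches spontaneous cellulose-negative variants.
- Have a novice run the exact timetable.

Freeze a good mating in 20% glycerol and titre a thawed aliquot. Plating it alongside the students' samples gives every pair enough colonies, whatever their pipetting.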